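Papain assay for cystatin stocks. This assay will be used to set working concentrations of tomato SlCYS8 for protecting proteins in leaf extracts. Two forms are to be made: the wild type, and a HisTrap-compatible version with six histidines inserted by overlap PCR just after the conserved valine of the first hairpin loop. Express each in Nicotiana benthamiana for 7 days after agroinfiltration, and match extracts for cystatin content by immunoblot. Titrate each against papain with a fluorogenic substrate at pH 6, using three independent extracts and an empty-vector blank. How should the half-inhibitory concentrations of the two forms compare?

The position of the tag decides this comparison. Cystatins block papain with a wedge formed by the N-terminal trunk and two hairpin loops, and the first loop carries the conserved QxVxG motif that fits directly into the active-site cleft. Six histidines after that valine would split the motif and add bulk where there is no room for it. The insertion might also impair folding or accumulation, but even a well-folded protein would have lost its central binding surface. Matching by immunoblot corrects for abundance only, so it cannot compensate.

The wild type should inhibit in roughly the nanomolar range, depending on the papain concentration. The insertion form should have a far higher half-inhibitory concentration, probably by orders of magnitude, and may never reach 50% inhibition relative to the empty-vector blank. It will not be a useful protective stock. Move the tag to the C-terminus, away from the wedge, and titrate that version against the wild type before setting working concentrations.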